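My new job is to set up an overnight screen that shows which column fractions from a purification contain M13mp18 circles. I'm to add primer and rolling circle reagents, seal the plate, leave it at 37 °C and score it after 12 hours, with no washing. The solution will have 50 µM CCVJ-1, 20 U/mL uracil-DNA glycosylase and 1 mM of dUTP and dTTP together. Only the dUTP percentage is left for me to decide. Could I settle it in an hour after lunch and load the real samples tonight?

An hour's data would point me the wrong way. With this template and recipe, dUTP-rich reactions are ahead for the first 100 minutes or so, yet on a long incubation the brighter ones are those under 2%. I'm scoring at 12 hours, so that low range is where I belong, even though it will look unimpressive all afternoon.

Tonight's plate is better spent checking this over the real duration. I'll put the same amount of known M13mp18 into four sets of wells. Their dUTP/dTTP concentrations, in µM, will be 0/1,000, 10/990, 100/900 and 1,000/0. That gives me 0, 1, 10 and 100% without altering the size of the pool. Everything else stays identical.

I should do the dye arithmetic too. If the whole pool gets used, the number of possible sites equals the dUTP I added. My 50 µM dye covers that up to 5%. The 1% wells have dye to spare, whereas the 10% wells could make twice as many sites as it can trap. Leftover abasic sites might make the product break, although I'm only speculating if I blame the late ranking on that.

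The reader must be booked for the entire night, since stopping early would defeat the purpose. I'll take a reading every ten minutes, with a fixed gain low enough to leave room for the signal to grow.

In the morning, I'll first see whether the dUTP wells have risen well clear of the zero wells, which tells me labeling is working. Then I'll write down the order at 60 minutes and the order at 12 hours. Should they match, I can keep the early favorite. I expect a flip, in which case the late order rules and I won't use quick pilots for this screen.

The column fractions can wait a day. I'll draft the protocol at 1% dUTP and finalize it from the 12-hour reading.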